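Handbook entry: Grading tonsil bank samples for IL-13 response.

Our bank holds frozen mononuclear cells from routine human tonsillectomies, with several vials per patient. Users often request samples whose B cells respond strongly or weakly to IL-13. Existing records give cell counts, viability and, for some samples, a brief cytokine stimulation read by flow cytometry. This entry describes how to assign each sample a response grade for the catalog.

Most people would first grade on STAT6 phosphorylation (pSTAT6), since it takes one afternoon. However, people differ in their expression of IL-13Rα1-LOR1a, a truncated receptor that triggers pSTAT6 yet hinders gene induction by the full-length form. A weak sample can therefore look strong. Surface receptor staining sees both forms and cannot resolve this, so grade on a later output.

1. Thaw the cells and purify B cells by negative selection, which leaves them free of selection antibodies.
2. Pilot several doses around 20 ng/mL at 24 and 48 hours. The supporting donor evidence is limited and comes from blood, so confirm that tonsil cells show measurable CD23 induction. If almost all turn positive, reduce the dose or use background-subtracted median fluorescence.
3. Culture every sample with and without IL-13, side by side. CD23 on fresh cells varies widely and drops quickly in culture, making a day-zero baseline misleading.
4. At about 24 hours, or the time your pilot favors, stain for viability, CD19 and CD23 so that only live B cells are scored. Save RNA now, because the isoform ratio drifts during culture.
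5. Calculate the percentage CD23-positive with IL-13 minus the percentage without it. This difference alone sets the grade, because it shows whether the signal produced a response.
6. Measure pSTAT6 at 30 minutes in a separate aliquot to interpret low grades. Strong phosphorylation with little CD23 suggests a downstream defect, while failure of both may mean damaged cells.
7. Repeat the highest and lowest samples from another vial to exclude thawing effects.
8. Plot CD23 induction against pSTAT6. Where they disagree, measure both receptor transcripts in the saved RNA by isoform-specific RT-qPCR to see whether the short form could explain it.

Label the catalog grade "CD23 induction by IL-13." It is not an established indicator of allergy or IgE secretion.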